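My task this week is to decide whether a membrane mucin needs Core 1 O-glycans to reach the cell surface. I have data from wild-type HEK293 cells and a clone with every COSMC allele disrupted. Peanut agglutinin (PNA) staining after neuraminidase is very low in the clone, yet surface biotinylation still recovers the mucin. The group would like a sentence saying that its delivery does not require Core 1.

Writing that sentence now would mistake little Core 1 for none. COSMC2 appears to be an inefficient backup chaperone for C1GALT1, and a small amount of glycan might suffice for delivery. That backup is inferred from lectins alone, which cannot tell me whether this mucin carries the remainder. I will make a verified C1GALT1 knockout, compare its PNA signal with our clone's by flow cytometry after neuraminidase, and repeat the biotinylation. I can call Core 1 dispensable only if the mucin still reaches the surface without the synthase.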